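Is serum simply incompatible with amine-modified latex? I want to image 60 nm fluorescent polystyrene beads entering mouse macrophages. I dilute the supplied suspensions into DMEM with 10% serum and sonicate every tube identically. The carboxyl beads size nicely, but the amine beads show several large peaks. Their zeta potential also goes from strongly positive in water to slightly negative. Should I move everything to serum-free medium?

**Best answer:** You haven't isolated serum as the cause, because every tube was also sonicated. A setting that disperses carboxyl beads can create aggregates of amine beads in medium with serum. Losing charge does not necessarily make them clump straight away.

First check the stock in water by dynamic light scattering. A polydispersity index (PDI) under about 0.08 means there is little to break apart. Then make a fresh dilution in complete DMEM, vortex one portion and sonicate another. Read them at once, with a medium blank.

If vortexing reproducibly gives a main peak near the bead size and a PDI of roughly 0.2 or below, keep your serum and stop sonicating those beads. Your carboxyl preparation can stay as it is. Should both portions fail, look into medium, concentration and stock quality.

Use electron microscopy to verify that singles predominate, as scattering exaggerates rare clusters. Dose promptly and recheck after your longest incubation, because slower aggregation remains possible. The effect is documented under few conditions, which is why your DMEM needs its own test.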